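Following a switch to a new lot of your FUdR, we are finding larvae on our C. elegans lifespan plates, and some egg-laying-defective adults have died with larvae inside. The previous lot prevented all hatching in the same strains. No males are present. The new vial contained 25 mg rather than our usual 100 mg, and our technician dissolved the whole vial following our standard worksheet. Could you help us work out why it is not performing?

My best bet is that the stock is four times too dilute. If the worksheet gives a fixed volume for a 100 mg vial, dissolving 25 mg in it turns an intended 50 µM plate into 12.5 µM. That can let embryos hatch, including inside egg-laying-defective mothers.

Ask the technician what volume was actually added, and divide 25 mg by it. FUdR has a molecular weight of 246.2, so 25 mg needs about 2.03 mL of water for a 50 mM stock, whereas 100 mg needs 8.12 mL. If the larger volume was used, the stock is still usable: relabel it and add four times as much to new plates. Adding a line for vial mass to the worksheet will prevent a repeat.

If the volume was adjusted correctly, check plate preparation and timing next. Add FUdR once the agar has cooled to about 55°C, mix well, keep plates dark at 4°C, and use them within a couple of weeks. Transfer tightly synchronized late L4s, since animals already carrying embryos will produce some larvae. A heavier live lawn can also alter the effective dose, because bacteria metabolize the drug.

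If all of that checks out, test the lot. Put about 20 late L4s per plate on your usual concentration, a quarter of it and double it, alongside the old lot or another one, and look for larvae after three days. Hatching only at quarter strength means the material is working. If the new lot fails at full strength while the comparison works, send us the lot numbers and results so we can investigate, and use the working lot meanwhile.

I would restart the affected lifespans, because FUdR dose can itself influence survival and the bagging selectively removes animals. If a cohort is irreplaceable, move the adults to correct plates before the progeny become indistinguishable, censor the bagged animals, and analyze it separately.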